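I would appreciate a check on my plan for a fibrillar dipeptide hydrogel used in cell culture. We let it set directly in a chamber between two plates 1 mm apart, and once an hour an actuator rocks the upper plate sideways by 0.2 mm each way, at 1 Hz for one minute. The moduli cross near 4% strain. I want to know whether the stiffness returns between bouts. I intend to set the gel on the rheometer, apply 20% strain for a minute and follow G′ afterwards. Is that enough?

Yes, that test fits your question. Recovery after modest strain misleads when a fibrous gel will later be spread or otherwise sheared by several hundred percent, because it may heal after yielding yet fail to rebuild after severe damage. Your gel forms where it is used, and its greatest strain is 0.2 mm divided by 1 mm, or 20%. You are already reproducing the worst it will meet.

Set the sample at culture temperature, protect it from drying, and wait for a stable G′ at a strain within the linear region, typically 0.01–0.1%. Apply 20% at 1 Hz for one minute, note whether G″ rises above G′, and return to the small strain for the remaining 59 minutes. Run three or four such cycles, and repeat with fresh preparations.

At the end of each rest, calculate G′ as a percentage of the value before the first bout, so that any gradual weakening shows. Report this as recovery after one minute at 20% strain, together with the rest time.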